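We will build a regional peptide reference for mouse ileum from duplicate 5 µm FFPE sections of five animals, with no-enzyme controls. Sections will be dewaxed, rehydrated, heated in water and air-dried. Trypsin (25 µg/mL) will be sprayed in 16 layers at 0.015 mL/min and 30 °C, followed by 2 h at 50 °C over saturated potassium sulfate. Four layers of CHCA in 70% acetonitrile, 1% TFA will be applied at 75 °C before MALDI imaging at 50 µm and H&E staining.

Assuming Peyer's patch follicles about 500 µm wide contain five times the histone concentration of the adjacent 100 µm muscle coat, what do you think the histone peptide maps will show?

The step most able to blur your map is wetting, since freshly cleaved peptides are soluble. However, trypsin sprayed at 15 µL/min in thin layers should largely dry between passes, and saturated potassium sulfate holds humidity near 96%, hydrating the section without pooling unless the slide is cooler than the chamber. The acidic acetonitrile extracts peptides, but dries quickly when sprayed at 75 °C. I would roughly expect movement of tens of micrometres. Erasing the contrast with a 500 µm follicle would require hundreds.

The other question is whether processing changes histone yield unevenly. Dewaxing solvents remove wax and lipids, while crosslinked histones largely survive these and the hot water. Residual formaldehyde modifications reduce lysine cleavage, but histones give several arginine-ending peptides that ionise well in CHCA. Dense chromatin and ion suppression could compress the contrast, though they would need to penalise follicles about fivefold to abolish it, which is unlikely. H&E comes after acquisition and cannot affect the spectra.

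I expect bright follicles about ten pixels across, with clearly weaker signal in the muscle coat and a transition of about one pixel. The muscle is only two pixels wide, so its inner row may look intermediate, and the intensity ratio need not be exactly five. Look for matching patterns near m/z 944.5 (H2A), 1032.6 (H3) and 1325.8 (H4), following nuclear density on H&E and essentially absent without enzyme. Nucleus-rich crypts should also show substantial signal.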